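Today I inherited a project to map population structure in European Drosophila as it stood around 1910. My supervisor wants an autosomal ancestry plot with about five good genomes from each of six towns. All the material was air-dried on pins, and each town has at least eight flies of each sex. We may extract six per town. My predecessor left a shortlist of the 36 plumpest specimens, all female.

The plot needs every town well represented, so I should examine that shortlist first. Plumpness is poor insurance in flies this small and old. DNA survival appears to matter more, and larger females may have spent longer decomposing before they dried.

Expected good genomes equal specimens × (1 − weak fraction). Allowing a third to a half for females leaves me three or four per town. Allowing a tenth for males leaves about five. A milligram of fly can be enough, and females offer no extra autosomal copies, so I'll rewrite the list around males.

The evidence is slim and labs disagree, so our drawers could be an exception. I'll start with a few male and female pairs from matching collections, sequence lightly, and compare insert lengths, mapped fractions and duplication before choosing the rest.

Those females get first claim on spare reads. Anything still short of 10× depth or 80% breadth will contribute one allele per site, using the commonest base. I'll also drop singletons if their A/T excess suggests deamination, before plotting ancestry.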